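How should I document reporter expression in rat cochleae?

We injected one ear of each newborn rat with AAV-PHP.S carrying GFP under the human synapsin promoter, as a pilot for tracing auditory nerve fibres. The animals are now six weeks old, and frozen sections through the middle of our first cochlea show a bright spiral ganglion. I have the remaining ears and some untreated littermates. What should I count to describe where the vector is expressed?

Best answer: Count inner hair cells as well as neurons. This capsid and promoter can label most inner hair cells in neonatally injected gerbils. That evidence is limited and may not transfer to rats, but your frozen sections cannot settle it, because they cross the hair cell row and catch only a few cells per turn.

Fix and decalcify the remaining cochleae, then cut 220 µm vibratome slices perpendicular to the modiolus. For each turn, choose a slice showing a stretch of the row together with its ganglion. Stain for GFP, parvalbumin for neurons, and calretinin for inner hair cells. Some neurons also contain calretinin, so use position too. Clear the slices and collect 30 µm confocal stacks.

Score a hair cell as positive when its GFP exceeds the non-neural background mean by more than two standard deviations. Give total and positive counts per 100 µm of row, and per ganglion volume for neurons. Compare both with your untreated littermates, since a high labelled percentage can hide substantial cell loss.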